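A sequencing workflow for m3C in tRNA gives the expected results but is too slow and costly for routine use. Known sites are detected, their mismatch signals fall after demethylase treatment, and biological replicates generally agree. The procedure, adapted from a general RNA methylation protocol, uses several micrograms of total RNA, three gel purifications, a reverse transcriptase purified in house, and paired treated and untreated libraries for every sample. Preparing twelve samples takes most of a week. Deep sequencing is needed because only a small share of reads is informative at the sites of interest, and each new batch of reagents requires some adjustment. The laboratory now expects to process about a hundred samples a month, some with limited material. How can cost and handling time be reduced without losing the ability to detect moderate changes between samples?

I would switch routine samples to a multiplexed, targeted RT-PCR assay and keep the current workflow for discovery. Your sites are known and give mismatches, so amplicons can make most reads informative without any gels.

1. Start with about 100 ng of total RNA, extracted by a method that retains small RNAs. Test down to 10 ng for scarce samples.

2. Reverse transcribe with pooled primers against the 3' ends of the target tRNAs, each carrying a 10 to 12 base UMI and a PCR handle. Try ProtoScript II in place of your in-house enzyme, as it reads through m3C and leaves a strong mismatch signal in its supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C. Start with an hour and check whether your tRNAs need longer. Compare it once with Induro or SuperScript IV for yield and mismatch signal, since read-through can vary by site and stopped cDNAs will be lost.

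3. Remove leftover primers with exonuclease I, then amplify with forward primers ending upstream of the site. Add unique dual indexes, pool, and clean up with beads. A plate should take about two days.

4. Aim for 2,000 unique molecules per site, which gives a sampling error of about one percentage point. Start at 200,000 to 500,000 reads per sample, with PhiX or a shared run for diversity.

5. Drop routine demethylase pairs, reserving them for new sites and surprising results. Spend the savings on four or more biological replicates.

6. Include a reference RNA with and without demethylase, an unmodified transcript and a blank on each plate. Buy large reagent lots and freeze single-use aliquots to limit readjustment.

Before switching, rerun a dozen previously measured samples, plus triplicate mixtures containing 0, 25, 50, 75 and 100% demethylated RNA. Run these at your lowest input to establish the smallest change you can detect.

If a site mainly causes stops, or its tRNA resists specific priming, use a ligation method with early barcoding and pooling, such as mim-tRNAseq. That is also better if you need tRNA abundance. For only one or two sites with large changes, Sanger sequencing of the amplicons may be enough.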